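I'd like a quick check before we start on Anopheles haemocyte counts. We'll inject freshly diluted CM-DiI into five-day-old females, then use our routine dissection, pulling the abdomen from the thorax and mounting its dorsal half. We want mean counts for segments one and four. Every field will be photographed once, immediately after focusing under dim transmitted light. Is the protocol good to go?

Bleaching is what most people would ask about, but a single exposure per field leaves little opportunity for it.

My concern is that one of your fields sits at the edge of a tear. Wounded tissue can soak up an otherwise well-behaved stain and become bright enough to hide whatever is beside it. Pulling off the abdomen wounds the flight muscle next to segment one, so you'd underestimate that segment and distort its comparison with segment four.

Change one step first. Torn flight muscle incorporates CM-DiI, and more first-segment haemocytes can be identified in a mosquito before dissection than afterwards. After labelling, chill each female and place her whole on a slide, dorsal side up, with her wings out of the way and nothing pressing on the thorax. Photograph segment one through the cuticle. Dissection is fine for segment four by itself, but if you'll compare the two, photograph both while she's intact.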